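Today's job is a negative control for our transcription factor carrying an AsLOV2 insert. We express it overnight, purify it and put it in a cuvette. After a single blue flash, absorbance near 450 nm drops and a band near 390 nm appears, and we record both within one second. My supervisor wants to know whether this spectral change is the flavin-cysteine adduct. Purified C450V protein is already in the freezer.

I'll run C450V beside the parent, matching flavin concentration and flash, and compare their difference spectra. Losing the spectral change would support the adduct assignment. Cysteine mutants can mislead when cellular output builds up over hours of light, because signaling may continue without the adduct, and Q513L is then the better first choice, though results vary between labs. My measurement is the adduct itself, just after one flash, and C450V cannot form it. The usual control is therefore right. I'll check that its dark spectrum shows bound flavin, so that a missing response means something.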